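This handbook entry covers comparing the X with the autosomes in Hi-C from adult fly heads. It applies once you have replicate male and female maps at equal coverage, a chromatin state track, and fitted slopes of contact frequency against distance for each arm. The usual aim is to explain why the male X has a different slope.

1. Simulate the X as tethered homologs, then rerun it with separated, untethered copies and identical states. Unpairing alone should flatten decay, probably by increasing flexibility, and equal coverage does not control this.
2. Let the chains refold fully. Just removing inter-homolog contacts preserves the paired shape and predicts steepening.
3. Compare the unpaired-minus-paired slope with the male-minus-female slope before invoking activity, because both can flatten curves.
4. Repeat for inactive chromatin. The prediction comes from one model, and a shift there supports it.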